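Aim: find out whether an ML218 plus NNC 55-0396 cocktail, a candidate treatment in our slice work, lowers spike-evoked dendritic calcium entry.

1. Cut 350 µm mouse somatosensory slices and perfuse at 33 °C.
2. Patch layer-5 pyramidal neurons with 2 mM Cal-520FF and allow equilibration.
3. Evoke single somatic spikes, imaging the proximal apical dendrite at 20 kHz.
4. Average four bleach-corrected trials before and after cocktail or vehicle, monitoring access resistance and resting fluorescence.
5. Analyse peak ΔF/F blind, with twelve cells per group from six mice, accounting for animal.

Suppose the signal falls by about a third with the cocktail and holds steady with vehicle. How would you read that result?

Calcium entering during a spike is shared among the indicator, native buffers and removal systems, so the reading depends on whether the dye's share stays constant. At 2 mM, with a dissociation constant of roughly 10 µM, Cal-520FF has a binding ratio of roughly 200, comparable to or above native buffering. That would distort the size and decay of the free calcium transient, but you are asking about entry, for which capturing a large share of the incoming ions helps.

Saturation is unlikely, because a single spike should occupy only a small fraction of that much low-affinity dye. Pumps and uptake into stores act mostly over tens of milliseconds or longer, so they should remove little before a peak reached within a few milliseconds, which 20 kHz imaging easily resolves. Release from stores probably contributes little after one spike, particularly with this much buffer. Peak ΔF/F should therefore scale approximately with the calcium admitted.

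The denominator could mislead if continued dye loading or rising resting calcium increased baseline fluorescence, but you equilibrate and monitor that baseline. Bleaching, rundown and deteriorating access should also affect the vehicle cells, and their steady signal argues against those explanations.

The cocktail might act partly by changing the spike or its backpropagation, or by blocking channels other than T-type. Those routes would still reduce spike-evoked entry. They would matter if you claimed that T-type channels carry a third of the influx, but your aim concerns the treatment's overall effect.

I would read the result as the cocktail lowering single-spike calcium entry in the proximal apical dendrite by roughly a third under these recording conditions. With access and resting fluorescence stable, the risk of a measurement artefact looks low. I am fairly confident in that reading and would go ahead as planned.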